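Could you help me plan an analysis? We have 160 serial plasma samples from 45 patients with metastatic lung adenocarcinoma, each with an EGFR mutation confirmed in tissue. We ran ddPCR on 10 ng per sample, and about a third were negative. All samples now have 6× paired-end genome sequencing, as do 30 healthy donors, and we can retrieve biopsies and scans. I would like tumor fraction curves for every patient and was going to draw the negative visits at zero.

Keep those visits open for now. An EGFR-negative draw can still carry substantial tumor signal across the genome, so some could belong at tens of percent. The second and fourth steps below matter most.

1. Run ichorCNA on everything with low-purity initialization. Build its normal panel from only some of your donors.

2. Find out how low your estimates can go. Score the remaining donors and patient samples with independent evidence of low burden, since donors may understate the floor. Even at your depth, estimates can settle near 5%, whereas many datasets go under 3% or to zero.

3. Sort the positive samples into quartiles by allele fraction and correlate the assays in each. If ichorCNA flattens while ddPCR continues downward, draw those visits as unquantifiable. A zero does not prove clearance either.

4. Treat negatives well above your floor as plausibly real. Look for the same gains and losses in the biopsy and surrounding visits, and consult the scans. The chance of sampling no mutant copies is about exp(−300 × ng × expected allele fraction). A 12% tumor fraction implies roughly 0.06 for a diploid heterozygous mutation, giving exp(−180) at your input. That would exclude sampling chance without identifying the cause.

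5. If you need numbers beneath the floor, use fragment lengths. Compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest to predict ddPCR allele fraction from their first two principal components, chromosome-arm aneuploidy summaries and the weights of a normal mixture fitted to fragment lengths. Doubling its output approximates tumor fraction only for diploid heterozygous mutations, so watch for EGFR amplification.

6. Validate that model by holding out entire patients, and assess the low range separately. Expect only moderate agreement there, and do not assume it works for tumors with few copy number changes.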